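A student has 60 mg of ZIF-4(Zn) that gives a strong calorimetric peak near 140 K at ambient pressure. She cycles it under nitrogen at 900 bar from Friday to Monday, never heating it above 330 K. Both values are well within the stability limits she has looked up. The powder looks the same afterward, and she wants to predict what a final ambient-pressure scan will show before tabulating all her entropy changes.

**Should she expect the original peak?**

No. Expect a much weaker one, tens of kelvin higher. Nitrogen entering the pores can change this framework lastingly within hours, far below published collapse thresholds.

**Why would it weaken?**

Some powder becomes a dense, inactive polymorph, and retained gas probably blocks more, although that explanation is unconfirmed.

**What must precede her table?**

She must treat the powder as new, rescanning widely at ambient pressure and measuring mass fractions by diffraction above and below the transition. She then reports both ΔS(total) and ΔS(total)/[1 − w(dense) − w(untransformed)], listing fresh results separately.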